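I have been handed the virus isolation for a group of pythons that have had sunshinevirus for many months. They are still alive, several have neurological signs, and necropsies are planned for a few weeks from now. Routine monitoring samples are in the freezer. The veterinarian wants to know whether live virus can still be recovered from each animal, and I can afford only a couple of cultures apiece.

If I followed the signs and cultured brain, I would probably report infected snakes as negative. Lesions there do not predict recovery, while shedding continues for months. I need weekly oral-cloacal swabs, old and new, ranked by qPCR. Each snake's strongest gets the first culture, after vortexing, clarifying and 0.45 µm filtration, with antibacterials and antifungals in the medium. Clarified homogenate of pooled liver and kidney gets the second. This order rests on little evidence, so I will track which specimens succeed and try another strong swab wherever both fail.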